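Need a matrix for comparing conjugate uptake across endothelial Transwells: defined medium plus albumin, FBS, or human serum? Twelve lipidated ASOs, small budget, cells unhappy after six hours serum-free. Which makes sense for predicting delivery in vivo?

I'd use pooled human serum, assuming human cells and a human prediction. Lipidated ASOs partition among albumin, lipoproteins and other proteins, and that can change their ranking. If you're choosing compounds for a mouse study, check the finalists in mouse serum too.

Start with 20% serum in your usual endothelial medium, from one lot, and adapt the cells for a day or two. Put it in both chambers to avoid an oncotic gradient. Dilution does change binding, so retest the best three in 50% or more if the monolayer tolerates it.

The other matrices have narrower uses:

- Defined medium plus albumin is best for asking whether albumin itself drives transport. Use 40 mg/mL HSA for a physiological level, and stay within four hours, since albumin may not rescue your cells. It omits competing carriers.
- FBS is the fallback if the cells dislike human serum. At 10% it supplies only about 2 to 3 mg/mL of bovine albumin and little lipoprotein, so it may flatter uptake.

For the screen, preincubate each ASO in the medium for 30 minutes at 37 °C, dose apically at about 1 µM, and sample the lower chamber at 1, 2, 4 and 6 hours. Run triplicates with an unconjugated ASO and, if possible, a compound with known in vivo activity. With 24-well inserts, the whole screen needs only about 10 mL of serum for dosing, plus some for adaptation, so inserts will be the main cost.

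Check TEER before and after, and include a fluorescent dextran in each well, because leak between cells can easily swamp true transport. Measure the cell lysate as well as both chambers, since uptake and crossing can rank differently. Cell-free inserts for your greasiest compounds will reveal losses to plastic and membrane.

Treat the result as a ranking of endothelial passage. It won't capture clearance or liver uptake, so take two or three good candidates and one poor one into animals.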